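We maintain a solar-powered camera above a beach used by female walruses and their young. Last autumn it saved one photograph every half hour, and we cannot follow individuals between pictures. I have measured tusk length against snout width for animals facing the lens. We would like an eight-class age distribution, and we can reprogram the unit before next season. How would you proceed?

Report last autumn mainly as 0–2, 3–5 and 6+ years, splitting your width ratios at 0.27 and 0.65. Include unmeasurable animals by visual assessment where you can.

A walrus apparently facing you squarely may have its chin raised. That foreshortens the tusks without narrowing the snout, and isolated photographs give you little chance of spotting it. Around a third of eight-class labels might differ with a better view, compared with roughly one in twenty broad labels. Even after pooling, state that ages probably skew young and that 3–5-year-olds are likely overstated relative to adults.

For next season, program clips of about 80 seconds. Choose animals randomly across the herd from the middle frame, then follow each through the whole clip, even if it already looks well posed. Measure when the tusk is closest to a right angle with the viewing direction.

Also score the first acceptable frame for a subset and count the class changes. The rates I gave are tentative, so do not use them to adjust last autumn's counts.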